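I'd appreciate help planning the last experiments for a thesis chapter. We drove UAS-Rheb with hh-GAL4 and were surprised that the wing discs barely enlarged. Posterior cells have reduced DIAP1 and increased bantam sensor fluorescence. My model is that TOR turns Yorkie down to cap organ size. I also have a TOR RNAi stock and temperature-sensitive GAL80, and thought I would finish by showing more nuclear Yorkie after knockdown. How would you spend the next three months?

DIAP1 protein and bantam activity can both fall under high TOR while Yorkie activity remains detectably no different. Each opposes cell death, so their joint decline could reflect a shared apoptotic response. Your proposed finale could mislead you as well: lowering TOR makes Yorkie more nuclear and less phosphorylated while its binding and output decrease. You could get every image you hope for and still have the wrong model.

Start the reporter crosses now, as they decide the chapter. Put fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 enhancer into both backgrounds, and verify that Yorkie knockdown dims each one. Include TOR knockdown at 29°C, since ex-lacZ may stay flat at 25°C.

Next, compare DIAP1 staining with the diap1 reporter in the same Rheb discs. Protein loss with intact transcription suggests that Yorkie is bypassed. Assess localization and S168 phosphorylation only against transcription, and score the pouch separately, since unproductive nuclear accumulation appears confined to it.

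If the measurements disagree, do Yorkie chromatin immunoprecipitation at diap1 and bantam. Collect 150–200 discs for each genotype, and include IgG, an unrelated locus and Yorkie-depleted discs. Normal diap1 enrichment is just two- to threefold. For enough inhibited tissue, induce throughout grown discs 8–10 hours before dissecting. Confirm that TOR activity has dropped by then, as RNAi may be too slow.

Finally, investigate the modest size by staining for active caspase. Restore DIAP1, bantam and both together, at levels that do not enlarge discs alone. If death is masking growth, either should make Rheb discs substantially larger, and the pair larger still.

Keep your model only if Rheb lowers the reporters, preferably with reduced occupancy and unrelated genes unaffected. Otherwise, report the two decreases as probably independent of Yorkie. That interpretation has a narrow evidence base and no known mechanism, so quantify your negative results carefully.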